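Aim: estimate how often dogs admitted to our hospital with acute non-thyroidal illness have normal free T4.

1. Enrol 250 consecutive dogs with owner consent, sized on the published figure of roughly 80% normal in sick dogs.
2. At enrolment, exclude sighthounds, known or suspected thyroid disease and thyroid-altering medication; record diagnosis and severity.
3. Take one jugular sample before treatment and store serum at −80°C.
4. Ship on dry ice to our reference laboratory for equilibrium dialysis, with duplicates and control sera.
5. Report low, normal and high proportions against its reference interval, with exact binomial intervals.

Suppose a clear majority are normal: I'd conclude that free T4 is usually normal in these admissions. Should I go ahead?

If our estimate turned out wrong despite tidy duplicates and control sera, the cause would probably lie before the assay, in either the serum or the choice of dogs. Illness alters thyroid hormone binding, which can bias analogue immunoassays in ways that ordinary control sera would miss. Equilibrium dialysis physically separates the free hormone, so it largely avoids that problem.

Dialysis can still read high if fatty acids accumulate in the tube and displace T4 from its binding proteins. Heparin treatment and warm transport are the main routes to that. Here we collect serum before treatment, hold it at −80°C and ship it on dry ice, leaving little opportunity for either. An occasional severely lipaemic dog might be affected, but that is unlikely to manufacture a majority of normal results.

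Then we have selection. Removing dogs after seeing a low result would make the argument circular, but exclusions are made at enrolment. Sighthounds and medicated dogs, for whom the reference interval could mislead, are already excluded, and undetected hypothyroidism should be too rare to move the estimate much. Free T4 tends to fall with severe illness, so our case mix matters, but consecutive enrolment captures the mix we want to describe, and severity is recorded. Values might also fall later in the stay, which does not undermine a claim about admission.

Could the borrowed figure of 80% steer the answer? It only sets the sample size. With 250 dogs, our 95% interval would be roughly five percentage points either way, widening to about six if only half were normal. Reporting low and high results separately also keeps us from counting everything that is not low as normal.

I would go ahead as planned. If a clear majority are normal, I am quite confident that there is little risk in concluding that free T4 is usually normal at admission among eligible dogs at this hospital.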